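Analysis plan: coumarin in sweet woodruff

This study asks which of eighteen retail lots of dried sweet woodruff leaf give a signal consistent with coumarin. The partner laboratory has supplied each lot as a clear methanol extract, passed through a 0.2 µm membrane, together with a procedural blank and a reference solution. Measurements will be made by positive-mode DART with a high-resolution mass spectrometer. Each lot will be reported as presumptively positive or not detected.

The gas from a DART source can carry loose sample material into the inlet along with desorbed molecules. Powders scatter, and even whole dried leaves can scorch and shed, leaving debris that contributes to later spectra. Such samples are better run in the tip of a folded filter-paper cone clamped on the gas axis.

These lots, however, are filtered extracts. No leaf tissue reaches the source, and a thin film dried on glass presents neither fragments nor bulk liquid. Paper would have nothing to retain and could weaken the signal, so ordinary glass-tip sampling will be used.

1. Calibrate the mass scale, and record the background with a clean, sealed glass capillary in the helium stream.
2. Apply 2 µL of reference solution to the closed end of a capillary and let the methanol evaporate.
3. Present the tip to the gas and look for protonated coumarin at m/z 147.044. Using fresh tips, adjust temperature and position until the response is repeatable, then fix both and the exposure time.
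4. Measure the procedural blank identically, to reveal any contribution from the solvent or membrane.
5. Measure the extracts in random order and in triplicate, with a new capillary each time.
6. Run a methanol blank between lots. If the target ion persists, restore a clean background before continuing.
7. Repeat the reference at the end to confirm that the response has held.
8. Call a lot presumptively positive when all three replicates show the ion within the instrument's mass tolerance, at a signal-to-noise ratio above 3 and clearly above the blanks. Repeat any lot whose replicates disagree.

Peak heights will not be converted to concentrations. Because accurate mass cannot distinguish isomers, any lot requiring firm identification will go on to chromatography against the reference.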